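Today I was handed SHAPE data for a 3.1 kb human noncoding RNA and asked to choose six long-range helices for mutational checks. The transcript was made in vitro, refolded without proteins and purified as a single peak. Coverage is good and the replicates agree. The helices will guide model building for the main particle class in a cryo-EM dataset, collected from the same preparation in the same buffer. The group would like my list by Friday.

My first thought is whether the restraints could hide something we need. That happens when the goal is a functional pairing that forms briefly or with proteins. Such a helix can be open in refolded RNA, and I would then also draw candidates from a fold without SHAPE and tolerate reactive strands.

Here, though, the map shows the main population of the very preparation that was probed, in the same buffer. The dominant in vitro structure is exactly what we want. High reactivity is relevant evidence against a helix, and I have no reason to reserve places for unrestrained predictions. I'll use the ordinary procedure.

1. I'll normalize the reactivities and mark poorly measured positions as missing, so they don't pass for protected bases.
2. I'll fold the full sequence with the pairing term 2.6 × ln(reactivity + 1) − 0.8 kcal/mol. I'll impose no distance cutoff and force nothing that lacks independent verification.
3. I'll calculate pairing probabilities and sample structures under those restraints to see which long-range helices are well determined.
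4. I'll choose six with high probability and low reactivity on both strands. Where a local alternative fits the data better, the distant pairing moves down my list.
5. I'll check whether their lengths and connections fit the helical density. Standard folding leaves out pseudoknots, so unexplained density will deserve a separate look.
6. For each helix, I'll request two disrupting mutants and the compensatory double, all refolded and probed in that buffer. Disruption should change the partner strand's reactivity unless it finds another partner, and compensation should bring back the original pattern.

Friday's list will come from the SHAPE-directed model. I'll label it as a description of this purified RNA, with no claim about which contacts matter in cells.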